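A fluorescent reporter for the protein αSMA is meant to separate activated heart fibroblasts from resting ones. Early after a heart attack, though, it misses most cells containing the protein, probably because fluorescence develops late. The supposedly resting fraction is therefore heavily contaminated.

The Htr3A-Cre driver has a different job, deleting genes in mouse interneurons. When its target is an NMDA receptor gene, many marked cells retain receptor currents, and nobody knows why. Both tools leave part of their target untouched, and those cells end up in the wrong group.

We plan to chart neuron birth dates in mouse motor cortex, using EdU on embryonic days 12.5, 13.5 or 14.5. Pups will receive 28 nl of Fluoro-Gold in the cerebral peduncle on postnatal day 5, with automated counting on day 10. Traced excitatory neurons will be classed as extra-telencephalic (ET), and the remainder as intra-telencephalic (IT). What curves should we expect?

Untraced ET neurons would join the IT group just as dark, activated fibroblasts join the resting one. Which neurons escape cannot be deduced from the analogy. In somatosensory cortex, small injections mainly label day 13.5 neurons and miss the non-callosal day 12.5 cohort. If motor cortex behaves similarly, expect a sharp ET peak preceded by a spurious IT wave, reversing the apparent order.

To settle it, identify IT neurons through their callosal axons before the transient ones are pruned. Saturate the corpus callosum on postnatal day 5 with 0.5% fluorescent cholera toxin B, starting with 460 nl at each of two sites and piloting coordinates for motor cortex. Analyze the opposite hemisphere on day 10, confirming broad upper-layer filling and almost no overlap with peduncle tracing. Plot only callosally labeled cells as IT. If the early wave is an artifact, it should disappear from that curve.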